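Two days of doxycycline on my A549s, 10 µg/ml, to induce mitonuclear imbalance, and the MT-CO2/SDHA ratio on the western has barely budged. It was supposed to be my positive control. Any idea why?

Most likely the treatment was too mild and too short. Doxycycline at 10 µg/ml only partly inhibits mitochondrial translation, and the MT-CO2 already present has to be degraded or diluted by division. A549s double about once a day, so two days of partial inhibition can leave a drop that a western barely resolves.

I'd repeat with 30 µg/ml for four to six days, replacing the drug and medium every 24 to 48 hours. Include 1 mM pyruvate and 50 µg/ml uridine in all conditions so the cells keep growing as respiration falls.

Three other things could be contributing, likeliest first:

- The cells may have become confluent, which stops them diluting out old complex IV. Start at about 20% confluence and split into fresh drug before they reach 80%.
- The blot may be saturated. Load about 10 µg alongside half and quarter loads of untreated lysate to prove you can see a twofold drop. Heat samples at 37 °C, since boiling can aggregate MT-CO2.
- The stock may have deteriorated. Make fresh doxycycline hyclate at 10 mg/ml in water, filter it, and keep single-use aliquots in the dark at −20 °C.

You can check saturation today with leftover lysate. For the rest, run 0, 10 and 30 µg/ml fresh doxycycline beside 50 µg/ml chloramphenicol, harvesting and counting cells on days 2, 4 and 6. If only chloramphenicol lowers the ratio, the doxycycline isn't inhibiting enough. If neither does by day 6 in growing cells, suspect the detection, including whether the band really is MT-CO2, which runs at around 20 to 25 kDa. Probing for MT-CO1 gives you an independent check.

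If doxycycline stalls growth before the ratio falls, use chloramphenicol as your positive control, since it produces the same imbalance. Ethidium bromide at 50 ng/ml for about a week is another option, provided mtDNA depletion won't confuse your other readouts.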